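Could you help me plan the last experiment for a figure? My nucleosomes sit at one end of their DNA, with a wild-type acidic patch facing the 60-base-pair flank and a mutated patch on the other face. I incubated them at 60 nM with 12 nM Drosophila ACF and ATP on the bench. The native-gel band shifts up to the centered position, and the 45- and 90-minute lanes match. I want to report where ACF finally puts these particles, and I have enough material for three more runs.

Extend the reaction before replicating it. ACF should carry these octamers past the center, but with scarce enzyme that can take overnight to days, so your matching lanes may show an intermediate.

Keep your early points and add 4, 17, 48 and 90 hours, with a no-ATP control throughout. Alongside, run 150 nM ACF, sampling from 15 seconds, and watch for the band to drop again. The timing is only roughly known, so accept a destination only when late samples several-fold apart match each other and the excess-enzyme product. Otherwise, report just the direction.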